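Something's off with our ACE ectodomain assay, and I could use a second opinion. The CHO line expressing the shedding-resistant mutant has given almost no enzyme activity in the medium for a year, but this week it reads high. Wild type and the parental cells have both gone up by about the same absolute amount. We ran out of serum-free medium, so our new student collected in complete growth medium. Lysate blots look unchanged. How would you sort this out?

It's almost certainly the serum. Fetal bovine serum contains active soluble ACE, which cleaves the usual assay substrates. That explains the equal rise in all three lines, including the parental cells, and the unchanged lysates. Your mutant is very probably fine.

- Assay unused complete medium, ideally from the same bottle, beside buffer and this week's parental sample. It should account for roughly the whole increase. Inhibition by 1 to 10 µM lisinopril confirms ACE activity, although it won't distinguish bovine enzyme from yours.
- Repeat the collection after two or three washes, using serum-free medium for your usual interval. Until the order arrives, Opti-MEM or plain basal medium should be fine for a few hours, provided all lines get the same treatment.
- For this week's data, subtract the matched parental value if the readings are within the linear range. Treat the mutant result as provisional, since it is a small difference between large numbers.

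If unused medium reads low, or the buffer blank is also high, make fresh substrate and rerun an old frozen supernatant to check the reagents and reader settings.

Add a medium-only blank to the protocol, and tell the student why the collection is serum-free, since it's an easy trap to miss.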